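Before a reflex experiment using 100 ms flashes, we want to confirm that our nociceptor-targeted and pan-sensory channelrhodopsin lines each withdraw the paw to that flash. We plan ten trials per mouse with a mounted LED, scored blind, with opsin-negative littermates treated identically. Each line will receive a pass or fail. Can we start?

Heating or startle is the usual worry, but your littermates will reveal either.

The other thing to notice is that different cell populations get only one abrupt stimulus, which can make them seem more alike than they are. Under slowly rising light, these lines can differ sharply in latency and trial-to-trial scatter, perhaps through inhibition by touch fibers.

That may well be true of your mice, but it matters only if you infer that the lines are equivalent. You are asking whether each responds to this particular flash, and no ramp result could reverse that answer.

Start as planned. Keep the spot size fixed, space the trials, and pass each line if its mice withdraw reliably and clearly more often than their opsin-negative littermates.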